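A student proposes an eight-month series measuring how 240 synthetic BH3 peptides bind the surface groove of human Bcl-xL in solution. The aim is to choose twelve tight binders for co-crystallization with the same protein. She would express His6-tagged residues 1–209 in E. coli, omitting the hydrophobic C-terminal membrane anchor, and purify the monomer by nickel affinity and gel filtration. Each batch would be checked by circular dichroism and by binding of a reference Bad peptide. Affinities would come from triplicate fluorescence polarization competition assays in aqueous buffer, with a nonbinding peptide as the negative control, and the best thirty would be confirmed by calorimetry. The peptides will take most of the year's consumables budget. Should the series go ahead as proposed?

With most of the year's budget going into peptides, let's see whether anything here could make her choose the wrong twelve.

The missing anchor is my first thought. Full-length Bcl-xL sits in membranes, and its tail can interact with the groove, so her affinities may differ from those in a cell. But she wants binding in solution, followed by crystals of the same protein. I know that residues 1–209 contain the complete groove and form a soluble, binding-competent fold, so the truncation suits her purpose.

What about the state of the protein over eight months? Bcl-xL can form domain-swapped dimers, and its long flexible loop can deamidate. However, she isolates the monomer, the loop lies outside the groove, and every batch is checked for folding and Bad binding. A change large enough to upset the selection should show up there.

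That loop might also hinder crystallization, and it is often shortened for that reason. Still, I know that loop-containing Bcl-xL can crystallize, and removing the loop largely preserves BH3 binding. Even if some complexes eventually needed a trimmed construct, her peptide choices should carry over, so the expensive part would not be wasted.

Then we have the assay. Competition polarization can bunch the tightest binders together at the limit set by the tracer. That would hurt if she needed an exact ranking, but peptides tied at the tight end are all good candidates. Some hydrophobic peptides could aggregate or interfere with the tracer, and triplicates would simply repeat that error. Calorimetry, though, uses an independent signal and reports stoichiometry, and taking thirty forward leaves room to discard eighteen. The small His tag is unlikely to reorder groove binders, and it is present throughout.

I can't promise that every complex will crystallize, but I am confident that this design can identify the tight binders in her set, and its existing controls cover the plausible failures. The series should go ahead as proposed.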